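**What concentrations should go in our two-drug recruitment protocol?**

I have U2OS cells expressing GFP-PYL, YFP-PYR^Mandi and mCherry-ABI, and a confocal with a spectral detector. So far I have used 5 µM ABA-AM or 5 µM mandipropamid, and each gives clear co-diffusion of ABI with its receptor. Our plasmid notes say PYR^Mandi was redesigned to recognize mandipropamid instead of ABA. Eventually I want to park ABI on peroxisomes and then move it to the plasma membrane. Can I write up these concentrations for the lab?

**Best answer**

Bring the ABA-AM down first. Whatever the plasmid notes say, PYR^Mandi still responds weakly to it at 5 µM, and having PYL in the same cell does not stop that. You should see no detectable effect of mandipropamid on PYL. The mutated pocket probably keeps a little affinity for its old ligand, though that explanation is untested. Checking each drug only with its own receptor cannot reveal any of this.

Here is what I would do.

1. Measure all four drug and receptor combinations at 5 µM, then run an ABA-AM dilution series, watching both receptors. This is the step that matters most. Include 200 nM, where leak should be under a tenth and PYL should still recruit within roughly ten minutes.
2. Use raster spectral image correlation spectroscopy on your three cytosolic constructs. Reject cells whose brightest and dimmest channels differ more than threefold.
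3. For each pair, take R = max(Gij/Gi, Gij/Gj), with Gij the cross-correlation amplitude and Gi and Gj the autocorrelation amplitudes.
4. Don't dismiss small signals by eye. Fit the cross-correlation with a diffusion model, keep it if the parameters make sense, and enter zero when noise prevents a meaningful fit.
5. Run unlinked fluorophores and tandem fusions the same day. Binding efficiency is (R − R_unlinked)/(R_tandem − R_unlinked).
6. Pick a concentration with acceptable leak and enough PYL binding. Don't raise ABA-AM just to match mandipropamid, which can be about twice as efficient at the same submicromolar dose.
7. Anchor PYL to peroxisomes and PYR^Mandi to the membrane, and score ABI colocalization at both before and after dosing. For the transfer, use 200 nM ABA-AM, then 20 µM of the antagonist PANMe to release ABI, then 200 nM mandipropamid.

Support for these doses is modest and comes from COS-7 cells, so let your own titration decide what goes in the protocol.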